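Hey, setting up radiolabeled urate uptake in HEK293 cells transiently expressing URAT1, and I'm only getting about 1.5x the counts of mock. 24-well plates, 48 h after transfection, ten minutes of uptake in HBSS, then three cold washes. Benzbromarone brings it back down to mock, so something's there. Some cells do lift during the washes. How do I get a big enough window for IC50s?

Switch to chloride-free buffer. URAT1 exchanges urate for intracellular anions, including chloride, so HBSS works against you. Use 125 mM sodium gluconate with HEPES and glucose at pH 7.4, replacing the other chloride salts with gluconates too. Preincubate for 10 to 15 minutes, then try 1, 2 and 5 minutes with 20 to 50 µM urate, since ten may be past linearity.

Coat plates with poly-D-lysine, wash gently and normalize to protein, because you may be losing transfected cells.

Compare both buffers on one plate, aiming for at least fivefold over mock. If you fall short, check transfection efficiency with GFP, then try PDZK1 coexpression or a stable line. For IC50s, subtract mock and keep DMSO constant at 0.5% or less.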